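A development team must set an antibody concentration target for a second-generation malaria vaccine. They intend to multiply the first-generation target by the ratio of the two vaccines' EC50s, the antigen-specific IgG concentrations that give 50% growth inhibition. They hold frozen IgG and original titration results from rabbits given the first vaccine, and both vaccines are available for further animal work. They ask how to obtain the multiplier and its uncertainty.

An animal's EC50 reflects its cohort as well as its vaccine, even after normalization to specific IgG. We can therefore write

log EC50 = V + C + M + e,

where V is the vaccine's contribution, C the cohort's, M the measurement run's, and e individual variation.

Comparing new rabbits with the old records gives an expected difference of ΔV + ΔC + ΔM. Re-assaying the frozen IgG alongside removes ΔM but leaves ΔV + ΔC. Adding rabbits only averages down e. Since cohorts can differ two- to threefold, the target could be wrong by that factor in either direction. That size rests on sparse evidence, and matching breed and schedule is not known to help. To cancel ΔC, both vaccines must share a cohort, which leads to these steps.

1. Randomize one batch among the new vaccine, the first vaccine on its original regimen, and negative controls. Immunize at one facility over one period, with equal intervals from final dose to bleed.

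2. Each group mean has variance s²/n, where s is the standard deviation of log EC50 among its n animals. The difference thus has confidence half-width h = t × s × √(2/n), using Student's t. Choose n to keep h well below the log of the tolerable fold error.

3. Quantify all samples together against one tag-free antigen, calibrating ELISA units to mass with affinity-purified specific IgG.

4. Titrate each animal's purified IgG on balanced plates, keeping archived individuals as a separate group.

5. Multiply total IgG per well by the animal's specific-to-total ratio, fit a four-parameter logistic against log concentration, and interpolate EC50. Record animals that never approach 50% as lower bounds.

6. Let D be the mean natural-log EC50 for the new vaccine minus that for the fresh comparator. The multiplier is exp(D), with limits exp(D ± h).

The model also supplies two checks. Repeated minus original archive values estimate ΔM plus any storage damage. If that is near zero, fresh comparator minus archive estimates ΔC plus any vaccine-lot effect.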